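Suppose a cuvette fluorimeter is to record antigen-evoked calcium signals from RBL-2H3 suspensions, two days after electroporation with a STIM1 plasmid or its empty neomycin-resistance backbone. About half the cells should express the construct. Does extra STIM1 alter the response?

A cuvette averages its cells. If a fraction f expresses a construct that shifts each cell's signal by d, the observed shift is roughly f × d, so low f can conceal an effect. One day of G418 lifts f from about 0.5 to 0.9. That probably explains why it strengthens Munc13-4's effect on secretion, although greater expression might also raise d. For calcium, the benefit is expected but unproven. Give both cultures 0.6 mg/ml G418 from 24 to 48 hours, then record from equal numbers of living survivors.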